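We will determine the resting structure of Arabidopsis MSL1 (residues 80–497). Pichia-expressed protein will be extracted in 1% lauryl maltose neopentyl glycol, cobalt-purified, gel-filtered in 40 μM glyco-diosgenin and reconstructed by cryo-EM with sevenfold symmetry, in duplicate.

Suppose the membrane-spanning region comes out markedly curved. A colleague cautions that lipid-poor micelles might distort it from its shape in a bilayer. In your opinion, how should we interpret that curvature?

I would interpret the curvature as most likely a real feature of resting MSL1, and as suggesting that the channel bends the membrane around it.

Your colleague's concern would change that reading if the detergent had created the overall shape, forcing a normally flat domain into a bowl. That would require a substantial, consistent rearrangement of helices in all seven subunits. Lauryl maltose neopentyl glycol and glyco-diosgenin are mild detergents that generally preserve the architecture of oligomeric channels. At 40 μM, glyco-diosgenin forms a pliable belt that largely follows the protein's hydrophobic surface, so a small free micelle does not act as a mould. The heptamer is also braced by its pore helices and large soluble domain. Loss of lipid more commonly shows up as disordered or shifted peripheral helices, or a changed balance between existing functional states. A well-resolved, markedly curved domain around a closed pore would be hard to attribute to that alone.

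The shape also makes physical sense. A curved mechanosensitive channel can increase its area in the membrane plane by flattening, and tension favours the state with the larger area. A curved resting state is therefore what one plausible gating mechanism would predict, and a micelle applies no stretching tension to drive the channel out of it.

The exact angle deserves less weight than the overall shape, because a bilayer resists bending and may flatten the periphery somewhat. Your duplicates will establish that the shape is reproducible, although they share the same detergent. A nanodisc or liposome structure would refine the geometry in lipid, but you do not need one before reporting the finding.

Describe the resting channel as having a markedly curved transmembrane domain, state that it was determined in detergent, and present local membrane bending and flattening under tension as the model it supports.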